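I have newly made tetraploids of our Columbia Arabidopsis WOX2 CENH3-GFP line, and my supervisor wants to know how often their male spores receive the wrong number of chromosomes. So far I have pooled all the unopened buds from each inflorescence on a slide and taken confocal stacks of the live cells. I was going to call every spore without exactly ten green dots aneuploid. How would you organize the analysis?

That tally would greatly overstate aneuploidy. Your slides include young spores in which the reporter is still invisible, and their single green dot is autofluorescence, present even in wild type until the mid-uninucleate stage. They also include older cells, where mitotic doublets, diffuse vegetative labeling and condensed nuclei defeat counting.

The essential change is to score only late uninucleate microspores. Mount buds separately in order of age, starting with a diploid reporter plant and a plant lacking the transgene, under the same settings. Locate the stage with clear reporter foci and no dot in the nontransgenic spores. Do this on your own material, since not all groups get the same results.

Then select large, vacuolate spores from your tetraploids with a single decondensed nucleus and no doublets. Count through the full nuclear depth in three replicates of 100 or more.

Even normal diploids lose a dot in roughly one spore in seven, so compare whole histograms. Eleven dots is good evidence of gain, but nine may reflect merging. Support losses with meiosis II spreads and tetrad micronuclei.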